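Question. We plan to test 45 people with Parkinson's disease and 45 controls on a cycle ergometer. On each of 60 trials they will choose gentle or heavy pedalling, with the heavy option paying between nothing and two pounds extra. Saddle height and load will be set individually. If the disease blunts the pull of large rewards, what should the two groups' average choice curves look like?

Model answer. Each curve merges people who may not all respond to reward. When unresponsive parts are measured together with responsive ones, a real change shrinks. Gene editing of plasmids in zebrafish looks weak in whole-embryo DNA, probably because untouched copies in the cytoplasm swamp edited ones in the nuclei.

Here the unresponsive part would be anyone who always pedals hard. Such riders lift the whole curve, most of all at its low end. If the patient group holds more of them, it could look keener for small rewards and normal for large ones, concealing the expected deficit.

In grip tasks, always-hard responders can be about three times as common in depression or schizophrenia as in controls. Laboratories' results are mixed, and for cycling in Parkinson's disease this is only a suspicion. To settle it, plot each rider's choices against reward, count the always-hard riders in each group, and compare the counts with Fisher's exact test. A mixed model may not absorb them, so fit it with and without them, naming the primary analysis beforehand, and report both group contrasts at every reward.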